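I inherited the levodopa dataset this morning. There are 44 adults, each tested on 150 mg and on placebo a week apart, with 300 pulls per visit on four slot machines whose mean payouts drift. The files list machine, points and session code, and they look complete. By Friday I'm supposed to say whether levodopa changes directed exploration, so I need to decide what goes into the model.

These pulls arise from expected payout, curiosity and habits spanning several trials. Habit favors well-known machines, so with only a last-pull bonus, weakened habit could hide weakened curiosity.

I'll therefore carry a trace per machine, zeroed each visit: H ← H + α(1[pulled] − H). The next pull follows P ∝ exp[β(μ + φU + ρH)], with Kalman means μ. For U, I'll count distinct rivals played since that machine, checking it against Kalman uncertainty.

Levodopa gets hierarchical shifts on both ρ and logit α, besides β and my target, φ. Masking isn't guaranteed, so I'll also report the α = 1 fit.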